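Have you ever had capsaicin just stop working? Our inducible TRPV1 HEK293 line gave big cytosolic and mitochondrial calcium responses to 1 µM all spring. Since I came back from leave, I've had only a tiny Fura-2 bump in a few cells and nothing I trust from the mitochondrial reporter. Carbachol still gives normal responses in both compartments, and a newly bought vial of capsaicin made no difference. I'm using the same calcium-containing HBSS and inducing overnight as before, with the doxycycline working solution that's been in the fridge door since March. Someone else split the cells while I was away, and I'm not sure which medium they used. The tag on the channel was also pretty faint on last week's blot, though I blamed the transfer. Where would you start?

My best bet is failed induction from the old doxycycline. The faint tag and the few weak responders both suggest too little TRPV1, while the normal carbachol responses clear your indicators. Doxycycline degrades in solution, and months in a fridge door is too long. Make a fresh 1 mg/mL stock in water, filter it and freeze single-use aliquots at −20 °C, protected from light.

The next suspect is the culture. If selection was dropped while you were away, poorly expressing cells may have taken over. Serum containing tetracyclines can speed this up, because leaky TRPV1 expression disadvantages the cells you want. Ask which medium, serum and antibiotics were used, and thaw an early vial today so it's ready if needed.

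To tell these apart, give sister wells no doxycycline, the old solution or fresh solution for 24 hours at your usual concentration, typically 0.1 to 1 µg/mL. Image with 1 µM capsaicin, then 10 µM, and finish with carbachol. Blot matching wells, with a Ponceau stain to settle the transfer question and a spring lysate if you have one.

If fresh doxycycline restores the band and the response, you're done. If rescue is partial or absent, switch to the thawed cells, using tetracycline-free serum and restoring both the channel and repressor selection, as applicable, once they recover. Test for mycoplasma too. Without an early vial, reselect for about two weeks, but be prepared to pick clones, since resistant cells can still silence the transgene.

If the band comes back strongly but the response doesn't, remake the capsaicin stock in fresh DMSO or ethanol and add a fresh dilution directly to the bath, as it sticks to tubing. Get the Fura-2 response back before judging the mitochondrial signal, which should return with it.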